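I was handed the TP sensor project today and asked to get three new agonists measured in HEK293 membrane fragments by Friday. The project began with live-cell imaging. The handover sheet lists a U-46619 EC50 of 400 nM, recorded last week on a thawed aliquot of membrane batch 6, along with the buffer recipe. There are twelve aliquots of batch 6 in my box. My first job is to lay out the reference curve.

Can I build the series around 400 nM? I would hesitate if that number came from living cells. Prostanoid receptors often bind more weakly after disruption, even when read by a conformation sensor, and I would then allow for an EC50 10 to 30 times higher in fragments. Labs have had mixed results on that, so I would need a side-by-side check before making any claim about cells versus membranes.

But the sheet says batch 6, which is exactly what I will be thawing. Whatever affinity was lost on breaking those cells is already included in the 400 nM. Multiplying again would count it twice, waste agonist and leave the foot of the curve poorly covered.

So I will do the ordinary thing. I will thaw one aliquot into the listed buffer and run nine half-log points from 4 nM to 40 µM, keeping solvent constant and including a vehicle control. Then I will look at the raw amplitude, make sure the top levels off, and fit. If the reference lands near 400 nM, I can start on the new agonists.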